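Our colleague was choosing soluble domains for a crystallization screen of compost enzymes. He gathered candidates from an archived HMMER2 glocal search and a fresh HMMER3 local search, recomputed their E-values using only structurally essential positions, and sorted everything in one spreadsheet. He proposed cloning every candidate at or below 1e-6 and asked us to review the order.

Hold the order, because that line sets two different standards. Removing loop penalties might seem to favor HMMER2's mistakes, yet HMMER3's reported mistakes generally end up with smaller fold-critical E-values. Process structurally classified proteins with each search setup, plot the fraction of reported wrong-superfamily hits passing against the cutoff, and read off where each curve reaches 1%. Reselect candidates using those separate limits. HMMER3's will probably be two to three orders of magnitude tighter, but this gap is not widely tested, so confirm it on reserved superfamilies.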